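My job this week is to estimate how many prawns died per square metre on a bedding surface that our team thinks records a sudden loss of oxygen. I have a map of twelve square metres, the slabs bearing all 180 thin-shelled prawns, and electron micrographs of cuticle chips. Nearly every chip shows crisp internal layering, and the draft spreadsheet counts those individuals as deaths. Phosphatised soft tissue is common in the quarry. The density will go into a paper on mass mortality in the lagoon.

I must first recount the deaths by looking for muscle, having checked that comparable prawns from this particular bed routinely preserve it. A prawn sheds many skins and survives, so an accumulation of moults could pass for a kill.

The layering cannot protect me from that mistake. Its use as a sign of death comes from thick-shelled lobsters, and thin-shelled prawn moults can keep their lamination down to the fine inner layers. Nobody has established how often, so I cannot apply a correction factor or even relabel the rows "probable carcass". They all return to indeterminate.

I will search each body under visible light and 365 nm ultraviolet, scanning the slabs for faint moults as well. Both muscle and cuticle luminesce, so glow settles nothing. For bodies that look empty, I will take emission spectra from several spots of about one square millimetre through a 410 nm long-pass filter. I will divide each by its maximum and compare it with known muscle and cuticle from our quarry. An extra broad band around 500–700 nm may mark muscle, if our references agree.

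Next comes articulation. Loss of just the carapace, with sternum, limbs and pleon connected, favours moulting. Separation of the whole cephalothorax from the pleon favours decay. Since exposed corpses can lose carapaces too, I need signs of still water and quick covering by sediment or mats.

Bodies with muscle count as carcasses. Well-exposed bodies verified to lack it count as moults, most securely when the carapace is selectively missing. The rest stay unassigned, and every row gets its evidence.

The lower density is carcasses divided by twelve square metres. The upper is carcasses plus unassigned specimens, divided by the same area. If this bed rarely preserves muscle, that range will be wide. Our mortality argument should rest on the lower figure.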